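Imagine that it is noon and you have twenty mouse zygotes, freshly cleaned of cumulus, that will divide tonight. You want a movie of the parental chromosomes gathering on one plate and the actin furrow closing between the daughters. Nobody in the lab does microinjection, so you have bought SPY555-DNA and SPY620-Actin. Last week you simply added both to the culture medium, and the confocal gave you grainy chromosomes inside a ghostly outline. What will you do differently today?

Most of you would turn up the laser, and the rest would double the dye. Both can upset the very division you came to watch. Try taking off the zona pellucida first. I know that sounds unnecessary, since the zona is porous and these molecules are small. Even so, mouse zygotes are reported to label much more brightly without it.

So put a few into acid Tyrode's, and keep your eyes at the eyepieces. The instant the zona disappears, get them out and through several drops of KSOM. Go gently, because they now stick to things and break easily.

Next, give them an hour and a half in 500 microliters of KSOM, with the DNA dye at one to a thousand and the actin dye at one to two thousand. That happens at 37 degrees in humidified five percent carbon dioxide. Leave the oil off, which reportedly makes staining more consistent. Then wash them into medium with each dye at one to fifteen hundred, move them to the chamber in that medium, and add mineral oil at the very end.

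Now, can you load last week's settings? You chose those for dim, intact embryos, so tonight they could saturate the detector and deliver light you don't need. Set the exposure on embryos prepared today, and leave headroom, because chromosomes brighten as they condense.

I should tell you that this advice comes from one lab's qualitative observation in mouse zygotes. We don't know how large the gain is, or whether the acid itself is responsible. So stain a few intact siblings too, and image both kinds at identical settings with nothing saturated. Subtract background, then divide stripped by intact for each color. That gives you your gain.

Finally, keep some unstained embryos, both stripped and intact, and compare when they divide and whether they cleave. If both stripped groups struggle, suspect the acid. If only the stained, imaged ones do, suspect dye or light.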